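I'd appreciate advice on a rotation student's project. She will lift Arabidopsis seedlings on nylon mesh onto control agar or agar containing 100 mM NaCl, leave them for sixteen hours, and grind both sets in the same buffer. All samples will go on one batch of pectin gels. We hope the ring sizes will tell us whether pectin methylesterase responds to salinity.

Her seedlings will experience different salt levels, but their enzymes will be assayed at the same one. Expect matching rings, which speak only to extractable activity. Any direct stimulation in the plant might be lost on extraction.

Have her test a single control extract on ordinary gel and gel containing an extra 100 mM NaCl, with boiled controls. Salt markedly widens the rings. She should then compare both groups' hot-water-soluble pectin on a 2F4 dot blot with calcium, where salt exposure increases the de-esterification signal. Hold any verdict until that blot is done.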